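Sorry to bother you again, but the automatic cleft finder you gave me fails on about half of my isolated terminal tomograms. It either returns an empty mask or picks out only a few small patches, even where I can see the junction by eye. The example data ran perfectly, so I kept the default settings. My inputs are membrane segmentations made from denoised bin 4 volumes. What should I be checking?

It's no bother. I'd first check the maximum allowed membrane separation. If your clefts are wider than the example's, the default could keep only their narrowest spots, giving exactly those patches and empty masks.

Measure one failed junction by hand and overlay its segmentation on the tomogram, then work through these:

- If both membranes are complete, raise the distance limit to about 55 nm and rerun. Failures concentrated among wider clefts would support this cause. In some preparations, terminals with an open postsynaptic membrane patch have wider clefts than those with a sealed compartment, which stay nearer intact spacing. Check whether your failures are mostly open, and report the two classes separately.

- If the limit already looks generous, check the units. The voxel size must include the fourfold binning, and any settings in voxels need rescaling from the example data.

- If the membranes have holes, lower the segmentation threshold or repair them, since fragments may fall below a minimum size filter. Membranes lying nearly flat in the ice may be unrecoverable because of the missing wedge.

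- If both sides share one label, look for segmented cleft material joining them. Remove those bridges and relabel the membranes separately.

Change one thing at a time on a few failures and successes, checking that the mask stays within the junction. Then rerun everything, because even the successful masks may have lost their widest regions. If it still fails, trace those junctions in IMOD and send me one segmentation with its voxel size and log.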